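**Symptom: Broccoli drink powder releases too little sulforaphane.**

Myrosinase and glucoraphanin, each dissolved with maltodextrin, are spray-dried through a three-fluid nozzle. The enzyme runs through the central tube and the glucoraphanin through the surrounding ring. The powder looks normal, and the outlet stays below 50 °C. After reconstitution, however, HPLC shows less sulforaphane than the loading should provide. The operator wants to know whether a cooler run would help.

**First action:** Move glucoraphanin to the central tube and myrosinase to the ring.

**Reason:** Cooling addresses enzyme damage, but under mild conditions the greater risk is reaction inside the drying droplet. Small substrate molecules probably diffuse into the core, which dries last. Enzyme placed there has the longest time to convert them into an unstable product. Enzyme fed outside tends to remain at the surface and is immobilized early.

**Checks:**

1. Dissolve the poor batch, allow an hour for conversion, and assay it. Add fresh myrosinase, incubate, and assay again. Recovery means active enzyme was limiting. No recovery points to substrate already lost.
2. Dry the two ingredients separately and blend them at matching loadings. A good co-dried batch should release as much sulforaphane as this blend.
3. Confirm that the powder was stored sealed and dry, since humidity also starts the reaction.

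**Limits:** This advice comes from garlic alliinase, where feeding enzyme inside costs upward of a fifth of the yield. Run both arrangements with myrosinase, because slow conversion or damage at the droplet surface could erase the benefit.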